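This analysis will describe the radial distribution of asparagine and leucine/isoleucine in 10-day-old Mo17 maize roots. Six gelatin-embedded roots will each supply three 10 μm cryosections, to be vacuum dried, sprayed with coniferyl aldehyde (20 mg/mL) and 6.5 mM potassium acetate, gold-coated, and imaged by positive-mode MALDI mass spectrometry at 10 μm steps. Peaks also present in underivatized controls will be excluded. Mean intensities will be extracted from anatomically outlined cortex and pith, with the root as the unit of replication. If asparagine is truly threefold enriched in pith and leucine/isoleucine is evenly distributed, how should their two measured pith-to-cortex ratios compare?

On-tissue derivatization with coniferyl aldehyde was developed largely on animal sections. It relies on accessible amines, analytes that stay in place, and a reasonably uniform surface for reaction and ionization. A young maize root has cell walls and large watery vacuoles, but a 10 μm section cuts most cells open, and drying leaves their contents exposed. Some spreading during spraying is likely, although it would have to approach the width of the pith, roughly hundreds of micrometres, to erase the contrast. A fine spray should keep it well below that.

Uneven ion yield is the main concern, because cortex and pith differ in cell size, salts and sugars. Both regions are nevertheless mostly parenchyma, the reagent is applied generously, added potassium helps even out adduct formation, and gold limits charging. A remaining bias of a few tens of percent is a reasonable rough estimate. Much of it would affect both derivatives together, as would any cortical air spaces, and so would cancel when their ratios are compared. Erasing the difference would require threefold suppression of asparagine relative to leucine/isoleucine specifically in the pith, which is unlikely for similarly tagged molecules in similar tissues.

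Peak overlap also deserves a look, since underivatized controls cannot reveal overlap between derivatives. The carbon-13 peak of the leucine/isoleucine product lies about 0.04 mass units from the asparagine product. A high-resolution instrument separates these readily. Even unresolved, it contributes only about a fifth of the leucine/isoleucine signal, which matters little unless asparagine is much the weaker peak.

Asparagine should therefore show a pith-to-cortex ratio near three and leucine/isoleucine a ratio near one. Both may shift somewhat in the same direction, but the asparagine ratio should remain roughly three times the leucine/isoleucine ratio.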